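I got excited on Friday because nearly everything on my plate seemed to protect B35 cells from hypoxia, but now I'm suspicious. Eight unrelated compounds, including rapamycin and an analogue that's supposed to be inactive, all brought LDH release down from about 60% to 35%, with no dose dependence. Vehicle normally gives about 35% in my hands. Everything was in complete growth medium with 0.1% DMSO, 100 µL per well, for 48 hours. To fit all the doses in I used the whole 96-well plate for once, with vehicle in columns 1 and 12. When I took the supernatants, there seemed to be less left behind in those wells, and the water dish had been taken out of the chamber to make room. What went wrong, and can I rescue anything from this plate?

Your vehicle wells almost certainly suffered from evaporation. Columns 1 and 12 dry fastest, especially without the water dish, which both concentrates the LDH and injures cells by raising osmolarity. The treated wells gave your usual 35%, so the controls were high and there is no sign of protection. The inactive analogue and flat dose responses agree with that.

To check, map the raw values by position. Treated wells in rows A and H will probably read higher than those inside, with the corners worst. You can also compare compounds within the inner 60 wells, using the inactive analogue as a rough reference. Anything falling clearly below it with dose deserves a retest, but I wouldn't report protection from this plate, and correcting for volume won't undo the extra injury.

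Repeat with the water dish back in, 200 µL PBS in the perimeter wells and vehicle scattered among the inner wells. Split the compounds across plates or runs, each with its own vehicle and full-lysis controls, and include a normoxic plate. If space is tight, a couple of 35 mm dishes of water will do. Weighing each plate before and after exposure is a quick way to see whether the drying has stopped.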